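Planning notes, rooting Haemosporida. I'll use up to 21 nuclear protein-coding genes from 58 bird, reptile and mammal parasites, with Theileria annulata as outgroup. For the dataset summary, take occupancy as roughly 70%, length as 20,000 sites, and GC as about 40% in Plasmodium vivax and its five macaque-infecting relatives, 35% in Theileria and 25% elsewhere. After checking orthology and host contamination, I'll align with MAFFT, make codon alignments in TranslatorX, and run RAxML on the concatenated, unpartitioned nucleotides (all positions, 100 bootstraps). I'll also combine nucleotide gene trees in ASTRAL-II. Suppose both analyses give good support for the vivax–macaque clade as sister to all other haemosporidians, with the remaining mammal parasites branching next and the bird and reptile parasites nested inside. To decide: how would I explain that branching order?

The clade nearest the root is also the one whose GC content resembles the outgroup's, at 40% and 35% against 25% elsewhere. That gap is large, especially with saturated third positions included and Theileria so distant. Standard RAxML models assume one base composition throughout, so they can mistake convergent composition for ancestry. Bootstraps can support this systematic error, and ASTRAL inherits it from the nucleotide gene trees. I should rerun with amino acids, without third positions, and with a model allowing composition to vary among lineages, expecting the vivax group to rejoin the other primate Plasmodium. The branching order is most likely a GC-driven rooting artefact and cannot establish a mammalian origin.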